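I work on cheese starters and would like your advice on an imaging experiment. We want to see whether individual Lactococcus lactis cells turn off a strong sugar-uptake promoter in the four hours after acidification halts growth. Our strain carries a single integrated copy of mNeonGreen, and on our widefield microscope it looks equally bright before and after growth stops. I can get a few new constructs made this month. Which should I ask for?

Most people would order only an ASV-ended ssrA degradation tag, which risks leaving too little fluorescence to image. In Streptococcus pyogenes, ASV makes single-copy mNeonGreen almost invisible, whereas supposedly stable LDD stays visible and halves in roughly three hours. That may not transfer to Lactococcus, so build both endings on its own tag, with untagged and promoterless controls at the same locus. Discard any variant you cannot clearly see during growth. Then block translation at matched pH, measure the fading, and keep the mildest tag that drops clearly within four hours.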